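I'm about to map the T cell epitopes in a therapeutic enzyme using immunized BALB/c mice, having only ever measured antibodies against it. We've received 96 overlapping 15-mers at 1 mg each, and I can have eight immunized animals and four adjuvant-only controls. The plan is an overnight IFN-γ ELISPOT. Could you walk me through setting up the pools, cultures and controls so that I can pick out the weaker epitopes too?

I'd screen with a matrix of 20 pools, then confirm candidates individually. Lay the peptides out 8 by 12 and pool each row and column, so every peptide appears twice. Place overlapping neighbors in different pools where possible.

Dissolve each peptide in 50 µL DMSO for 20 mg/mL, pool equal volumes, and freeze aliquots. Use 2 µg/mL of each peptide in the well, which keeps DMSO near 0.1%.

For this overnight culture, use RPMI with 2 mM glutamine, 0.1 mM nonessential amino acids, pyruvate and pen/strep, without serum. Proprietary serum-free media can occasionally stimulate immunized cells, possibly through cross-reacting proteins, burying weak responses even when control mice look clean. Before adopting one, run each mouse's cells in both media with no, irrelevant and matching antigen, and keep RPMI if it lowers background while preserving the response.

Take spleens 10 to 14 days after boosting and test mice separately, at 400,000 live cells per well in triplicate for 18 to 20 hours. Give each mouse six matched DMSO wells, since a well-measured background is what reveals weak responses, plus whole enzyme (10 µg/mL) and ConA (2 µg/mL). That is one plate per mouse, twelve including controls. Freeze all spare cells.

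Call a pool positive at twice background and at least ten spots above it, provided the adjuvant-only mice are negative. For weak epitopes, follow up borderline pools too, and remember that a strong peptide can hide a weaker one sharing its pools.

Retest candidates singly at 5 to 10 µg/mL, looking for agreement across mice and overlapping neighbors. Thawing can cost you weak responses, so ideally stagger immunizations, screening four immunized mice and two controls, then confirming on fresh cells from the rest.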